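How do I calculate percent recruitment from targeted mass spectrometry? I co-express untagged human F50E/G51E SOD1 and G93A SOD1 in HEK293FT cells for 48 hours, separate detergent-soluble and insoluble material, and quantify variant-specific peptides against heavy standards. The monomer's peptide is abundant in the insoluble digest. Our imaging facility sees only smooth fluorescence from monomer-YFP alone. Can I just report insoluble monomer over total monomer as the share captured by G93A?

No. The spectrometer tells you which protein sedimented, but it cannot tell you why. Although purified F50E/G51E folds almost normally, the untagged protein becomes roughly as insoluble as the ALS mutant A4V when overexpressed alone under your conditions. Your formula credits all of that to G93A. Smooth fluorescence offers no protection, since inclusions and detergent insolubility are separate properties and the tag changes the construct.

1. Run monomer alone, with the same cells, expression level, harvest time and detergent, and no tag. Process wild-type and A4V standards alongside it. Correct for the share of each fraction digested, then calculate aggregation index = pellet amount / supernatant amount. This step matters most.

2. Accept appearance in the pellet as a readout only if the monomer's index is close to wild type. You can screen lower expression or other interface substitutions, but neither is a proven solution. Any new variant needs its own baseline and a dimerization test, such as split luciferase.

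3. If the index remains high, measure it with and without G93A at both 24 and 48 hours. Avoid subtracting a constant, because co-expression can even lower insolubility early on, as happens with G85R. A change shows influence without proving mixed aggregates.

4. Test association separately. Co-express fluorescent fusions, treat with 0.1% saponin for 30 minutes, fix, and look for monomer retained in G93A inclusions. Stay with the human monomer, whose fusions wash out when expressed alone. Mouse versions form their own inclusions.

5. Swap the tags and image every fusion singly. RFP-tagged monomer can join YFP-tagged inclusions while the reverse pairing shows little, and dimerizing TurboRFP drives even wild type into inclusions. If your answer depends on the tag, call it inconclusive.

Clean saponin washout never replaces step 1. Also, this behavior applies to transient overexpression, and it is not established for physiological levels or for every engineered monomer.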